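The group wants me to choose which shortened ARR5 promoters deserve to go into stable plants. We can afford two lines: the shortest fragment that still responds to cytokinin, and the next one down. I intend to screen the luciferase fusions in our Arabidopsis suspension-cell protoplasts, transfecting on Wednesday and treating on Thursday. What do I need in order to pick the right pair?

My choice hangs on calling one fragment unresponsive, and Thursday's plate could mislead me there. With ARR5p::LUCm3 in protoplasts from a dark-grown culture, an overnight rest gives more light but strips away most of the response over background. If my fragments behave likewise, we could spend months growing the wrong plants.

So I'll start everything on Wednesday morning. Six hours after the washes I'll add 200 µM D-luciferin, take an hour of baseline, then give 1 µM trans-zeatin or mock and read for up to 10 hours. Each construct needs two independent transfections, supplying four wells per treatment in total. Reporters alone respond weakly, so I'll include a type-B regulator positive control and keep total DNA equal. I'll score both the ratio and the difference of treated and mock curve areas.

A shortened promoter might need slightly longer. Before accepting the decisive negative, I'll split one batch across 6-hour, 8-hour and overnight rests and read them identically. I'll nominate the shortest fragment whose induction exceeds replicate noise, along with its confirmed negative neighbour.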